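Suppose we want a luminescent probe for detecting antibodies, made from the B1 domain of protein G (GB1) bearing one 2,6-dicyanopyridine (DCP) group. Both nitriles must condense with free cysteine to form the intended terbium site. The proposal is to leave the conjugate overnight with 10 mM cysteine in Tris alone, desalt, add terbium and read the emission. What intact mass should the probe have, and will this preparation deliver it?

Each condensation adds 104 Da, so mass counts reacted nitriles: n = (product mass − DCP-protein mass)/104 Da. The probe needs n = 2, or +208 Da.

Overnight, 10 mM cysteine gives GB1 n = 0 without salt and n = 1 with 300 mM NaCl, a difference that would make sense if salt screens repulsion involving cysteine's carboxylate. Salt alone therefore falls short, and the cysteine concentration must rise too. With 0.5 M cysteine and 300 mM NaCl, n reaches 2 in 30 minutes. Use that mixture at pH 7.5 with 10 mM TCEP, and add terbium after confirming +208 Da and desalting.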